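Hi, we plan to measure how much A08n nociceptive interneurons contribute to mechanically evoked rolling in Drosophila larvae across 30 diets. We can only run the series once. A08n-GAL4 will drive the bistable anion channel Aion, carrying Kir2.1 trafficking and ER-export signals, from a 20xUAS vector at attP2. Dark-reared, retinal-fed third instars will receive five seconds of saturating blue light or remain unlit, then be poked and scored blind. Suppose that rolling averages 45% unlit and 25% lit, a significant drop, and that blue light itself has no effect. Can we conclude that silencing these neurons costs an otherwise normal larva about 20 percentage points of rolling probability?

Your comparison measures what light does to a larva already expressing Aion. Extending it to a normal larva requires that A08n works normally in the unlit animals. Blind scoring deals with observer bias, and you have excluded an effect of blue light itself. Anion channels can excite some axon terminals, but A08n activation promotes rolling, so a decrease fits inhibition. Aion's long open state should also comfortably cover a prompt poke.

The construct's effect in darkness is harder to dismiss. A 20xUAS vector drives strong expression, and the Kir2.1 signals, although they conduct nothing themselves, put more channel in the membrane. Any small dark conductance is multiplied accordingly, and days of leak or heavy membrane protein load could alter the neurons before testing. A channel that closes so slowly also accumulates activation from dim light, including the illumination used for poking. I don't know that Aion leaks appreciably at this dose, but nothing in your design would reveal it, because both groups carry the same construct and receive retinal.

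The error could be large. If normal larvae rolled 65% of the time, your unlit animals would already have lost 20 points, and the full cost would be nearer 40. Developmental compensation could distort the estimate in either direction. Diet may also change expression or retinal uptake, so a shifting baseline could look like a dietary effect on A08n's contribution.

Since the series runs only once, include retinal-fed driver-only and effector-only larvae in a matched background on every diet, and handle and poke all animals under dim far-red light. If unlit Aion larvae closely match those controls, your interpretation becomes reasonable. As designed, you could conclude that activating Aion lowers rolling by about 20 points in this genotype, but applying that figure to normal larvae carries a real risk of understating the cost.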